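# Detecting traces of flea dirt: keep the wet-paper test

In fingertip brushings from dogs without visible fleas or extensive skin lesions, wet blotting paper reads positive for flea dirt more often than microscopy in liquid paraffin, mainly in lightly contaminated samples. Of the dogs positive by either test on halved samples, expect paper to flag about nine in ten and microscopy only about half.

## Why the tests differ

The difference belongs to the whole procedures, which differ in liquid, area read and what counts as positive. One possible explanation is that dissolved blood spreads into an obvious halo, while a fragment in oil is overlooked. Alternatively, some extra halos may come from bloody crusts, so more positives need not mean greater accuracy.

## What to do

For dogs, include the paper test, and copy the procedure before varying it.

1. Brush the whole body vigorously with your fingertips over a clean surface. Remove hair and keep bloody crusts out.
2. Scatter the debris on folded white blotting paper (37 × 100 mm) and add three drops of sterile water.
3. Let it dry for ten minutes, tap off the debris if needed and look for reddish halos.
4. If only the paper is positive, check the dog for scratched or bleeding skin.

## How to check

Halve a series of brushings and read both tests blind. Scan one half at ×40 in liquid paraffin under a 22 × 22 mm coverslip. Before wetting the paper half, view it at ×40 and mark crusts and dark red, comma-shaped or round particles. Halos from those particles indicate flea dirt, halos from crusts are false positives, and halos from unmarked spots are inconclusive.

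If the extra halos are flea dirt and any trace matters, first try running both tests on halves and accepting either positive. Either half can be the only positive one. Halving lowers each test's chance of finding a trace, so don't assume that it beats testing the whole sample one way.

## Limits

Check first in itchy or crusted animals and in combed dogs. In cat combings, including any travel-basket debris, the tests give about equally many positives. These samples differ in species, collection and positive rate, so the reason is unclear.

## When microscopy is enough

Either test suffices for heavy contamination, and paper adds nothing once the slide shows characteristic dirt.

When a trace of flea dirt would change a dog's treatment, set debris aside before mounting any in paraffin, and run the wet-paper test before calling the sample negative.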